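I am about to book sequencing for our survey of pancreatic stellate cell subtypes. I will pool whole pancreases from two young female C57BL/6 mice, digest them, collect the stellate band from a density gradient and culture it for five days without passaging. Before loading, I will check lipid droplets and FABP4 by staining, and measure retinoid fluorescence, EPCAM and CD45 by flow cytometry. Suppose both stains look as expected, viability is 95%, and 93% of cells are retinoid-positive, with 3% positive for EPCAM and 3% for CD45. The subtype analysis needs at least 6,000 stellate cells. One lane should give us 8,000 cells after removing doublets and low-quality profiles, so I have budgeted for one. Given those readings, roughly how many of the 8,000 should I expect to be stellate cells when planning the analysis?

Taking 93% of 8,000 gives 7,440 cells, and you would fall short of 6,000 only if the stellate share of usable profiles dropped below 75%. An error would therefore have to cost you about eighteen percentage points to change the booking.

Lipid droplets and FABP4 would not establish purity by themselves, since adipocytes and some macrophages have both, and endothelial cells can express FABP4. Adding your three flow readings still leaves a gap, one that I could not infer from the numbers and that came to light when this isolation method was tested experimentally. Whole pancreas brings its mesothelial covering into the digest, and those cells can collect in the same band and persist in culture. They too express Fabp4, they are largely missed by EPCAM and CD45, and many seem to fall inside the retinoid gate. Could they cost you eighteen points? They can amount to about a third of the cells, and with other contaminants may leave only half as stellate. Support for that size is limited, but the shortfall would be more than twice your margin.

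Use about 4,000 stellate cells per lane as a provisional figure, and allow for two lanes. To replace that figure with your own, count SCA1-positive fibroblasts and GPM6A-positive mesothelial cells in an aliquot at day five. After sequencing, set aside Msln-positive, Upk1b-positive clusters lacking Dpt before defining subtypes. Unless the stain puts the fibroblasts safely above three quarters of all cells, I would not rely on one lane to reach 6,000.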